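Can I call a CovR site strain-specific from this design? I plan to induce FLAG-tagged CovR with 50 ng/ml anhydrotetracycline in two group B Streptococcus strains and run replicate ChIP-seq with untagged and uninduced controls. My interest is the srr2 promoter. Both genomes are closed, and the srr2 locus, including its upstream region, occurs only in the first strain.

Yes. Extra work is needed when both strains carry the DNA, since one low dose can make a shared site look exclusive. There you would use two doses, measure CovR abundance and phosphorylation, and compare enrichment at each site. Labs disagree on how phosphorylation affects binding, so you would check that in your own strains.

Your second strain, however, has no srr2 promoter to bind at any dose. Keep your design. If a reproducible peak appears above the controls, report it as strain-specific and cite the genome comparison.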